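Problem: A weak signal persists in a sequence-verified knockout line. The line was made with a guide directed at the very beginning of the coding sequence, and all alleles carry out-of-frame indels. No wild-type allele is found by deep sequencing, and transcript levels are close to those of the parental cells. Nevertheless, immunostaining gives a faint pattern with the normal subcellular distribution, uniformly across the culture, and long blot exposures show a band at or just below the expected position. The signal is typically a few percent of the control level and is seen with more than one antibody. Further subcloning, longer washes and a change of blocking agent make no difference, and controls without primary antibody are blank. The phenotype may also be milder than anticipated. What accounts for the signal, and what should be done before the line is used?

The likeliest source is a slightly shortened protein made by translation starting downstream of the indels. Very early frameshifts can allow this and escape nonsense-mediated decay, explaining the normal transcript level. Alternatively, altered splicing may bypass the lesion and restore the frame.

Look for a downstream in-frame start codon, even a distant one behind out-of-frame ATGs, and sequence RT-PCR products spanning the edited exon. To check that the signal is specific, use siRNA against the target, which should reduce it. If it persists despite good knockdown, suspect a cross-reacting paralogue. Discovery mass spectrometry can miss this little protein.

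Treat the line as a possible hypomorph, since a few percent of protein can retain function, and do not use it as a blank. For a true null, preferably delete the gene with two guides and confirm that the transcript is gone, or else target an essential domain shared by all isoforms. Validate two independent clones with a C-terminal antibody and a functional assay. Then stain parental, mutant and null cells together: signal in the mutant above the null indicates residual protein.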